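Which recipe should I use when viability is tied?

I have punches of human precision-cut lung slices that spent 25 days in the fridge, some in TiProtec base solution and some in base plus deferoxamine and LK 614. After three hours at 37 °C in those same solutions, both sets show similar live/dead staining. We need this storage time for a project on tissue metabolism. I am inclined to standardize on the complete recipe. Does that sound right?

Use the base solution. A tie in staining only tells you that similar fractions of cells have intact membranes. With those two iron chelators present, lung slices can recover roughly half as much metabolic activity after three weeks, and a fifth as much after four, although the recipes perform alike at two weeks. This rests on little evidence, so let function settle it in your hands. Run Alamar Blue on donor-matched punches after the full 25 days and your normal warm-up, subtract the blanks, and express each signal relative to that donor's fresh baseline.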